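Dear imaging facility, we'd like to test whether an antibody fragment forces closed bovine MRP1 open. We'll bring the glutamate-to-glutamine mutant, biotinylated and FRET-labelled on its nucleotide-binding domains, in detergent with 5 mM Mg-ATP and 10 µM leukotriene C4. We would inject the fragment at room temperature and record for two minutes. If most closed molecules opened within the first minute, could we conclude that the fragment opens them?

Thank you for the outline. Your inference assumes that, with the normal mechanism knocked out, nothing in the protein itself can produce the outcome. Often something can, and its work is then attributed to the wrong cause. Microscopists meet this with lamins, where a mutant's position at the nuclear rim suggests normal assembly although a lipid anchor is what keeps it there.

Your mutation removes opening through hydrolysis, but leaves opening by reversal of closure. Under your conditions, mutant MRP1 stays closed for about 30 seconds, the same as wild type. More than four in five closed molecules should therefore open within a minute with buffer alone, and an inert fragment would seem to work.

The mutant is closed most of the time, but it isn't persistently closed. Please bring wild type too, so that we can run it with and without 1 mM orthovanadate beside the mutant. Vanadate doesn't hold every transporter shut, so we'll measure closed occupancy and dwell time in all three, using 300 ms frames at low power and correcting for bleaching. If a trap clearly outlasts untreated wild type, we'll use it to compare dwells after fragment and buffer injections.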